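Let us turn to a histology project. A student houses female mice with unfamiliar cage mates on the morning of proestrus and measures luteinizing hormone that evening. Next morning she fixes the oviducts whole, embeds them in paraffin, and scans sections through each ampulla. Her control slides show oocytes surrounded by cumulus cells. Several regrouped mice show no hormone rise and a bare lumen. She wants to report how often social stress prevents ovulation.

Her slides show just one stop on a journey. Oocytes released early may already have passed the ampulla, in which case they are still sitting in her paraffin blocks. Evening hormone samples cannot exclude that. She should section both oviducts serially, all the way to the uterus, counting each oocyte once and noting its location. Oocytes further down suggest early ovulation, though position is only indirect evidence, and earlier collection in other mice would test it. Only when both tubes prove empty throughout should she write that no ovulation was detected by collection.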